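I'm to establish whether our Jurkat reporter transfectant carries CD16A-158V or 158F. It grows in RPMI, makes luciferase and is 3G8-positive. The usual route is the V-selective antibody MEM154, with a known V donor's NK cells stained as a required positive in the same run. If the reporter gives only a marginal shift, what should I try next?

A spoiled antibody is the obvious fear, but the donor tube will exclude it.

I would still be carrying a yes-or-no test over to material that may respond less strongly, where a real response can sink into background. Long segments of rat lymph vessel seem to ignore pressure gradients that slow contractions in short ones, probably because the flow is too gentle.

My equivalent of the long segment is a cell with sparse receptor, which could make V pass for F. In NK-92 transfectants, MEM154 can stain V weakly despite clear 3G8 staining, probably for that reason. For Jurkat, this is only a suspicion.

So a marginal shift won't earn an F label. I'll next sequence the reporter's CD16A cDNA through residues 48 and 158, with parental cells and a no-reverse-transcriptase control. I'll trust MEM154 here only if verified V and F Jurkat lines, cultured alike and similar in 3G8 brightness, separate reproducibly.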